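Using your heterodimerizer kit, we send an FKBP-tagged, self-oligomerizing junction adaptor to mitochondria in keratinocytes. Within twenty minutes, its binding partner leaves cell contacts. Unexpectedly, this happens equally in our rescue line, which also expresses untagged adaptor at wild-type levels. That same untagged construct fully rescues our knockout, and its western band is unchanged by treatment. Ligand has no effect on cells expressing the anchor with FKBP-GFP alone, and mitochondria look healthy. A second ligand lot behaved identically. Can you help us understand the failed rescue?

The likeliest explanation is that rerouting acts dominantly: the untagged adaptor oligomerizes with the FKBP-tagged copy and is carried to mitochondria with it. Sudden extraction may also destabilize the mixed complexes left at contacts. Either fits both the successful knockout rescue and the unchanged western band, which shows only that the protein is still present. Your controls make a ligand artefact or mitochondrial damage unlikely.

The quickest test is to image the rescue copy before and twenty minutes after ligand addition. An antibody against the adaptor will see both forms, so use a version with a small epitope tag and no FKBP. Alternatively, blot mitochondrial fractions, where the two forms separate by size. Include cells with the anchor and rescue copy but no FKBP-tagged adaptor. Recruitment only when both forms are present would confirm that it is carried along. Even your existing antibody is informative, because complete loss of junctional staining means both copies have left.

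If the untagged copy stays at contacts, stain for the partner. Its accumulation on mitochondria would suggest that the rerouted adaptor is sequestering a limited supply, which lower expression of the FKBP construct should relieve. If the partner simply disperses, the remaining adaptor may be too scarce or unstable to hold it, so titrate the rescue construct upwards and check its stability by FRAP. Also sample hourly, since a released partner can return as complexes reassemble.

For a rescue that escapes recruitment, you need a version that cannot mix with the tagged protein. An oligomerization mutant may work, but could lose function, so replacing that domain with an unrelated one of the same stoichiometry is often better. Confirm that it rescues the knockout first. Excess wild-type adaptor is less dependable, since one tagged subunit may suffice to move an oligomer.

If that is impractical, use a degron, which often spares untagged subunits, although you should check for co-degradation. Meanwhile, cells expressing the anchor and only untagged adaptor provide a good specificity control. Grow them separately, because disrupting complexes that span a junction can release partners in untargeted neighbors too, though this may not apply to your adaptor. The failed rescue does not by itself undermine your result, but describe it as rerouting the adaptor and its associated proteins, which can disrupt more than a knockout does.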